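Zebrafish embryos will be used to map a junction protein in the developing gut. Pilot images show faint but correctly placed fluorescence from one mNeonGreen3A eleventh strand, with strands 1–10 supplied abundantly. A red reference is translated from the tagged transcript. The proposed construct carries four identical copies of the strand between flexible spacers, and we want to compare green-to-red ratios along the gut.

Mapping will wait until the repeat has been optimized. Full-length copies of this strand add little brightness, apparently because their hydrophobic residues cluster. We will shorten each to its first 13 residues, removing the methionine-containing tail, and append one or two aspartates to encourage repulsion. Each version will be made with and without a phenylalanine-to-tyrosine change at position 12. Selection will rest on median green-to-red ratios of fused four-copy arrays, including the unedited one, because a good single tag can repeat poorly. Any benefit in fish must be confirmed in the embryos themselves.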